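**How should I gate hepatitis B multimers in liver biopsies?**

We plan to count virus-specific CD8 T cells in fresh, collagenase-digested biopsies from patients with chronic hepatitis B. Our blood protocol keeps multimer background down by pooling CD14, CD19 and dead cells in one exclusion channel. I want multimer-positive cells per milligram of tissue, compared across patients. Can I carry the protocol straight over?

Your exclusion channel contains CD14, which in human liver also sits on some real CD8 T cells, including strong cytokine producers. Any that recognise your peptide would vanish before you reached the multimer plot. The CD14-positive share varies by patient, so the error need not cancel in your comparison.

Put CD14 on its own fluorochrome and block Fc receptors. Gate live, lymphocyte-sized, strictly single CD45+CD3+CD8+ cells, still excluding CD19. Then count multimer binding across both CD14 fractions, separating them with a fluorescence-minus-one control.

*Follow-up: Is that certain to raise my counts?*

You can rely on it to stop T cells being discarded just for carrying CD14, and to reveal a loss that a pooled channel hides. The size of the gain is less predictable. Some labs find plenty of these cells and others few, and their share among your multimer-positive cells needs measuring. Analyse your first few biopsies with and without CD14 exclusion to see the difference, and use the inclusive count as your endpoint.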